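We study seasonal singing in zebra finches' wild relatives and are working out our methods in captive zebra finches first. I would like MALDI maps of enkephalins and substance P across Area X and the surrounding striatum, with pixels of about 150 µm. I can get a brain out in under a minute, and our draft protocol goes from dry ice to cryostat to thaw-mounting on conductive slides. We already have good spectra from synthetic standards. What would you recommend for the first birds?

Heat-stabilize each fresh brain at 95 °C before it touches dry ice. Cold merely suspends peptidase activity, which probably returns on the slide. Even a quick dissection can therefore cost you half or more of many intact peptides, and uneven losses can create false contrast between neighboring regions.

Bring a conductive stabilizer to temperature beforehand. Lay the intact brain in its holder, pull the vacuum for good contact, and choose the fresh-tissue setting that preserves structure. Heating should begin within sixty seconds of decapitation, on identical timing for all birds. Let the instrument set the duration for the thickness, and afterward freeze the brain and keep it at −80 °C.

This advice rests on rodent tissue, so verify it in finches by also freezing a few brains directly. Compare the regional ratio of substance P(1–9) to its parent, using the avian masses. The parent should climb as the fragment drops; if both climb, you may only have gained sensitivity. Also confirm that Area X remains recognizable, since heating causes some drying and flattening.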